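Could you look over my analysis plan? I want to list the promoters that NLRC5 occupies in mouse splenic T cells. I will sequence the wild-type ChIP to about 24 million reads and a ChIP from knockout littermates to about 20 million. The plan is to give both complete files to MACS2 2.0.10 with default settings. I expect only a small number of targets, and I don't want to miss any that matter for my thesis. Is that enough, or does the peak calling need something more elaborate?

Your ChIP will have 24 million reads, which is an ordinary depth, and at that depth default calling on the whole library works for NLRC5.

The time to worry is when a factor with few sites is sequenced very deeply. With NLRC5 and this MACS2 version, over 300 million reads against a much shallower knockout give only about half the peaks that random 30-million-read subsets give. The cause could be the mismatch with the control or the sheer depth. You will have neither, and your entire library will be smaller than one of those subsets, so thinning it would only discard evidence.

Align both samples in the same way, supply the knockout as the control, and call at the default q = 0.05. Look through the tracks at likely targets, since a weak site can go uncalled, and confirm the promoters your thesis rests on with a biological replicate or ChIP-qPCR. A very short list is plausible for this protein and is no reason in itself to relax the cutoff. Run the analysis as planned, with every read.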